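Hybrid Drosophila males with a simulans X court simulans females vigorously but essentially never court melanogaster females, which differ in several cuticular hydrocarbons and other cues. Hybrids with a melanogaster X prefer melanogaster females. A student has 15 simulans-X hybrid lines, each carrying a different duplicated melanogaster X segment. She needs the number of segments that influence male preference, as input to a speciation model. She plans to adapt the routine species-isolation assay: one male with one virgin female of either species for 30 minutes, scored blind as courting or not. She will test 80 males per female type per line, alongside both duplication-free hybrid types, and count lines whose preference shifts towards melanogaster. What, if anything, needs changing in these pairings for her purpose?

The model needs the number of segments that influence preference, so I need to know whether one such segment would show up in these pairings. Blind scoring covers observer bias, simulans females reveal generally poor courters, and the duplication-free hybrids give both endpoints. Eighty males give a standard error of at most about six percentage points, which is adequate for moderate shifts.

But the starting points are extreme. These males essentially never court melanogaster females, which differ in several cues, and any one deterrent might suffice for rejection. A segment could abolish aversion to one hydrocarbon while the remaining cues still held courtship at zero. With simulans females, the same males would probably still court within 30 minutes. That line would be scored as having no effect. The melanogaster-X control doesn't resolve this, since it shows only that the whole chromosome is enough.

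So she would be counting segments sufficient to overcome rejection alone, and could get zero even if many contribute. More males would barely help, and offering both females together would probably just send everyone to the simulans female. She needs a female that the baseline males only partly reject.

Simulans females perfumed with melanogaster hydrocarbons should provide that, with an adjustable dose. Using the whole blend keeps several compounds in play, and at intermediate courtship, reduced aversion to any of them has room to show. It would still miss responses to nonchemical cues and very small effects.

I would therefore add pairings with perfumed simulans females, at a dose piloted so that about half the duplication-free simulans-X males court, and sham-treat the ordinary simulans females for comparison. She should count lines that show reduced discrimination against either perfumed or real melanogaster females relative to those control males, and give the model that number as a lower bound.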